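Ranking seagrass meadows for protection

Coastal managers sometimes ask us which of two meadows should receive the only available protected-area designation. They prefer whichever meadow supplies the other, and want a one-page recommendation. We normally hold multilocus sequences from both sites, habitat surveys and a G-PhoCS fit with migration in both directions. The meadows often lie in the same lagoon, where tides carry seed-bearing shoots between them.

The customary shortcut is to choose the meadow with greater outgoing migration in one fit. Above roughly one migrant per generation, that ranking can flip with the random seed, probably because well-mixed meadows preserve little directional signal.

1. Obtain at least three independent chains, since narrow intervals in one do not show repeatability.
2. Within each, compute Nm = M × θ / 4 both ways, using the scaled migration rate and the receiving meadow's θ. If either exceeds about 1, both are doubtful. Keep discordant chains apart so the conflict stays visible.
3. Before naming a supplier in that range, simulate one-way and equal exchange at Nm from 0.01 to 10, matching our sizes, split time and sampling. Refit in replicate with our settings, because evidence for the cutoff is limited. Require agreement among the real chains, recovery of true directions and no spurious asymmetry.
4. Failing that, tell managers that gene flow appears high but these data cannot identify a supplier. Check the connection against FST, and base the ranking on habitat condition, threats and current measurements, so that chance does not decide the designation.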